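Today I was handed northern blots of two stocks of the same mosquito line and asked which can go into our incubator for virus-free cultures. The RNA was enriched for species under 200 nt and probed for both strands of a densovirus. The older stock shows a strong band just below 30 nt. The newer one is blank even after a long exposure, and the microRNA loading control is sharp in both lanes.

These blots examine only short RNAs, so the viral signal depends on the cells producing them. An infected stock may produce none, however bright its sister's band. The loading control cannot exclude that, and longer exposure won't help. I don't know how frequent such misses are, so I'll extract DNA from the newer stock and run PCR for two densoviral regions, alongside a host gene, a positive control and water. Its status stays undetermined, and it stays out of that incubator, until both regions test negative with working controls.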